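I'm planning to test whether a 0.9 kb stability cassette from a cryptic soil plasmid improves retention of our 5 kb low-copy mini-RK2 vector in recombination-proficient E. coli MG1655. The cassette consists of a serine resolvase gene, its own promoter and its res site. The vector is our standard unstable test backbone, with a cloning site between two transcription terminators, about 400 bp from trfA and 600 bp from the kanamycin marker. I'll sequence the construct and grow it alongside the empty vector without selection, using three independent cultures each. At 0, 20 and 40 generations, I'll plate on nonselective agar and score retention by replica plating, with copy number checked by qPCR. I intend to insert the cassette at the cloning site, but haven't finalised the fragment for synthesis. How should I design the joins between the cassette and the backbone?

The cassette brings its own promoter and recombination site, so the joins have little to do beyond holding it in place. There is no reading frame to preserve across them and no backbone promoter to line up with.

The main way an insertion could mislead you is by sending transcription into trfA or the marker, changing copy number or resistance and so mimicking an effect on stability. Your cloning site already sits between two terminators, several hundred bases from either gene, and your qPCR should reveal any substantial change in copy number. Those terminators also shield the cassette from backbone transcription. I see no reason to add more insulation or spacers.

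Orientation should not matter to the mechanism either. The resolvase is expected to help by converting plasmid dimers back to monomers, and MG1655 can generate those dimers through homologous recombination. A plasmid with one res site gives a dimer with two in direct repeat, whichever way round you insert the cassette. That is the arrangement the enzyme needs, so the single site is sufficient.

Spacing does matter within res, where the resolvase binding subsites must sit at the right distances and often overlap the promoter. But you are moving the cassette as a whole, so that geometry travels with it and the joins fall outside. Going from 5 to 5.9 kb is also unlikely to impose much burden in itself.

I am confident that ordinary joins will do, though whether the cassette improves retention will depend on how much of your vector's loss comes from multimers. Have the native 0.9 kb sequence synthesised unchanged, with about 25 bp at each end matching the cut vector for Gibson assembly. Insert it between the terminators in whichever orientation is convenient, sequence it and run the comparison as planned.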